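See a fluorescent cell on a supposedly empty spot of a printed gene-delivery array, and you might blame the printer. But rinsing around seeding can raise such contamination, perhaps by washing vector or poorly attached cells over from nearby spots.

See a gap where an aerogel implant should be in a tissue section, and you might say it dissolved in the body. Yet these porous slices readily slip off common slides during staining. Both pictures can reflect what liquid did to something weakly held.

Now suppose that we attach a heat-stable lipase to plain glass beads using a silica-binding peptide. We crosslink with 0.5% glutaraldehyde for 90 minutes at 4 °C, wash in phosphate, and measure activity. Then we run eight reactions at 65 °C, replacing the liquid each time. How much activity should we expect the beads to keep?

Once again, something deposited must endure fresh liquid. The lipase matches the vector or slice, the glass matches their supports, and each reaction is another rinse. I'd suspect a steeper decline than the enzyme's stability predicts, which we could mistake for denaturation. Analogy can't give us its size, and here we can't omit the liquid changes.

We do know that peptide-bound enzymes on zeolite can need about 10% glutaraldehyde when treatment is short and cold, with 0.5% retaining about half as much activity after elution. For glass, test 0.5%, 3% and 10%. Challenge each, and an uncrosslinked control, with three five-minute rounds of 1 M betaine, and assay beads and eluates. Choose the lowest dose that stops leaching while preserving activity, then measure reuse.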